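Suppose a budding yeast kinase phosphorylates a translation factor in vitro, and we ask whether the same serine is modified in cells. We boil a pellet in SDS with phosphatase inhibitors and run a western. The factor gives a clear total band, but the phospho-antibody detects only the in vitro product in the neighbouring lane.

Phospho-signal scales with protein loaded, phosphorylated fraction f, and the share r of that epitope still detectable after preparation. Dividing by total signal leaves a ratio proportional to f × r. A blank therefore cannot distinguish low f from low r, and the directly loaded control measures neither.

Hot SDS can push r near zero despite inhibitors, though evidence is scant and the mechanism unknown. So, before enriching, hold f constant by splitting one culture between hot SDS and unheated glass-bead lysis with inhibitors. Blot both together. A specific band appearing only with beads implicates r.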